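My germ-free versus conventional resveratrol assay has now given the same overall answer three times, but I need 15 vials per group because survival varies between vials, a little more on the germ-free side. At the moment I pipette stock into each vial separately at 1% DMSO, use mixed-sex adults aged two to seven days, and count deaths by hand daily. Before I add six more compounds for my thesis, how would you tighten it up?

I'd start by dosing the food in batches and using flies of one sex and a narrow age range. Three concordant runs suggest the assay is reproducible, and these changes remove the likeliest sources of scatter.

Pipetting into individual vials can leave uneven doses and pockets of concentrated DMSO. Cool one batch of autoclaved food to about 50°C, split it by treatment, stir in the stock thoroughly and dispense equal volumes for both germ-free and conventional flies. Keep it cold and dark, since resveratrol is light sensitive, and use it within a week.

Rear at a standard egg density, collect adults over 24 to 48 hours, allow two days for mating, then sort 20 per vial. Germ-free flies often develop more slowly, so stagger egg collections to match adult ages. Males are easiest because there are no larvae churning the food, but confirm your effect holds in whichever sex you choose. Flip every two to three days and randomize tray positions.

The slightly greater germ-free scatter may be chance. Plate flies from each vial to catch contamination. Germ-free flies can also be less tolerant of DMSO, so compare vehicle with solvent-free food in both groups over the full assay before adding compounds. If survival matches, 1% can stay. Otherwise, use stronger stocks to reach 0.25% or less in both groups and recheck, ideally at one level that suits all six compounds.

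Hand counting is fine. Code the vials, record escapes as censored, and if deaths are spread over weeks, score only at flips. Use a Cox model with vial as a random effect and cohort as a block, testing the treatment by microbial status interaction directly.

Run resveratrol once under the new protocol and use that variance to set replication. You may manage with eight to ten vials, but if the scatter persists, keep 15 and test fewer compounds at once. Blocks of two or three compounds can share a vehicle control and a resveratrol reference, which saves a good many vials.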